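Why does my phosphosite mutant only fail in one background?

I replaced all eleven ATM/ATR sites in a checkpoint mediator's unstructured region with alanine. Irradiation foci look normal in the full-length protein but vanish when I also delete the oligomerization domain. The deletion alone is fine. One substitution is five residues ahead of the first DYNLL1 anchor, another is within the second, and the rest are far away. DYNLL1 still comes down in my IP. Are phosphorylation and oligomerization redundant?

Possibly, but the route that backs up oligomerization may simply be DYNLL1 binding, and you may have damaged both motifs. The bound segment runs well upstream of the anchor, so your first substitution counts too. Two partial defects can leave a visible band yet too little binding for foci. The full-length protein would hide this by oligomerizing.

Restore the native residues across both motifs, from at least five positions before each anchor to a little past it. That leaves a nine-alanine mutant. On the otherwise unmutated deletion construct, also make the upstream change alone, the anchor change alone and both together. Run everything in the deletion background beside the parent and a mutant lacking both anchors, and quantify the IPs with and without irradiation.

If the nine-alanine protein forms foci, those nine sites are unnecessary for them. If the double mutant binds poorly while parental binding ignores irradiation, suspect direct damage to the motifs. That mechanism is likely rather than established, so check it using purified, unphosphorylated fragments.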